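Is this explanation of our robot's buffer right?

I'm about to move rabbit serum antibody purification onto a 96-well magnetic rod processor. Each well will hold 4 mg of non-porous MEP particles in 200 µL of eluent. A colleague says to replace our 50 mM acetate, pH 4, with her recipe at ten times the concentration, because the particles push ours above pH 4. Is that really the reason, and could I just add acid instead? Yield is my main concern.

That explanation is possible, but it hasn't been demonstrated. The weak slurry may sit above pH 4, or the extra salt may loosen binding.

Her advice does fit your wells, each of which is a batch elution at 20 mg/mL. Expect one round in 50 mM to recover less than a fifth of what bound, and one in 0.5 M about three-quarters, with purity down from over 90% to near 75%.

Labs don't all get the same outcome, so give a few wells to each buffer. Use equally loaded particles, mix for ten minutes, and measure eluate pH, purity and antibody. Choose an IgG-specific assay, as more albumin elutes in her buffer.

If your own buffer recovers enough, stay with it. If it recovers little and reads well above pH 4, try titrating the slurry to 4 and assay again to see whether that helps. Failing that, fill two elution plates with 200 µL per well of 0.5 M acetate, pH 4, program ten minutes of mixing in each, and pool them.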